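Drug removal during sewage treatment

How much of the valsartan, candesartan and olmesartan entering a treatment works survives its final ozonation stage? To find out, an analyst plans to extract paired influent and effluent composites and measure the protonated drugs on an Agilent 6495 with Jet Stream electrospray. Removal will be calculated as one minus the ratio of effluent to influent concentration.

A hurried analysis could report complete removal when the effluent peaks were merely too faint to see. Routine use of 0.1% formic acid invites this error, because most sartans give roughly tenfold more signal with 1 mM ammonium fluoride, an effect known from at least one 6495 with this source. Quantification limits may not improve by the same factor, so determine them in effluent extract and express removal as a minimum whenever the effluent falls below them. Set up standards, influent and effluent runs with 1 mM ammonium fluoride replacing formic acid in the mobile phase.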